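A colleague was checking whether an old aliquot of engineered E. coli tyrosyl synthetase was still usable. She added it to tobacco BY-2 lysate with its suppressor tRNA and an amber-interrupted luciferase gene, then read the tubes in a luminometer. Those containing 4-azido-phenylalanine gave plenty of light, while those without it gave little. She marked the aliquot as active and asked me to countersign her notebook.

Full-length reporter carries no record of which enzyme charged the suppressor tRNA. This holds for luminescence just as it does for fluorescence. BY-2 lysate can suppress amber codons with this tRNA and azide when no synthetase is added, probably using its own enzymes. That route also needs the analogue, so a ruined aliquot could have produced her result.

Before signing, I would ask for replicate complete tubes beside tubes that receive storage buffer instead of synthetase, with tRNA and azide retained. She should also run a template-free blank and uninterrupted luciferase. After subtracting the blank throughout, she should calculate (complete − buffer tube)/uninterrupted luciferase. A consistently positive value supports the label "active."

A tie would leave the matter open, since the lysate could be masking a working enzyme. If both readings are near the uninterrupted control, she should reduce the azide or tRNA and test several enzyme doses, including zero.

The host explanation rests on sparse fluorescence data, with no enzyme identified. Her buffer tubes will show how much it matters in this assay.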